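Can taking a reading cause the damage it records? Plant scientists monitor photosynthesis with intense flashes. In cold, brightly lit Arabidopsis, flashing more often than hourly can inhibit the plants, possibly because chilling slows their recovery. A normally tolerable probe thus harms a weakened subject, and the cold takes the blame.

**Exercise**

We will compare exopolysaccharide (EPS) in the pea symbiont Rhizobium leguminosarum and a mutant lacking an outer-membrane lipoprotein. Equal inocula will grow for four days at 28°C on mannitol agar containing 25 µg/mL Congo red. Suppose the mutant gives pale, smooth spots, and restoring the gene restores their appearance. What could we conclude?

**Solution**

A possibly weakened organism is being probed for days, so injury from the probe could resemble the defect sought. The dye corresponds to the flashes, and the altered envelope to the cold. Sparse growth would make EPS read low. Unlike flashes, however, dye in agar cannot be spaced out, so we need separate plates.

So far, we could conclude only that the gene affects appearance on this medium. Standard Congo red doses can inhibit an envelope mutant that makes normal EPS, and restoring the gene restores tolerance as well. The evidence is limited and comes from Myxococcus, so test the suspicion here.

Count colonies from triplicate dilution series with and without dye, and compare that ratio between strains. Independently try calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL, validating each against an EPS-deficient control. Claim less EPS only when comparable growth accompanies weaker staining with several dyes.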